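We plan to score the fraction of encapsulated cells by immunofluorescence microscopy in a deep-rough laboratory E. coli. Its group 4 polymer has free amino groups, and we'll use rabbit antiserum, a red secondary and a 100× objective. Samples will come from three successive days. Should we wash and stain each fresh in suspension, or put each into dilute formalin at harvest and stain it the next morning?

Your options differ in whether the target meets a reactive treatment before it is read. Fresh material sounds safer, but a readout may depend on something much hardier than the living cell, so avoiding treatment can sacrifice information for nothing. Even a viability stain reportedly works on formalin-preserved coral algae: those alive when preserved still keep the dye out, for unknown reasons.

In your case the hardy thing is likely to be antibody recognition. In flow cytometry, a capsule of this kind binds polyclonal serum strongly after fixation, whereas live staining is feeble and irregular. Loose polymer probably leaves during handling unless formaldehyde links its amino groups to their neighbours. Your washes are similar, so I suspect that fresh staining would make encapsulated cells look bare, although that needs checking under the microscope.

I would take the second route, fixing before the first wash. Pellet once, gently, resuspend at 2 × 10^7 cells/mL in plain PBS with 0.5% formalin (about 0.2% formaldehyde), and agitate overnight at room temperature. Wash and stain in the morning. Before committing, put several split cultures through both routes with polymer-negative and preimmune controls, and image at identical exposures. Keep fixation if outlines are brighter and more consistent while the controls remain dark.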